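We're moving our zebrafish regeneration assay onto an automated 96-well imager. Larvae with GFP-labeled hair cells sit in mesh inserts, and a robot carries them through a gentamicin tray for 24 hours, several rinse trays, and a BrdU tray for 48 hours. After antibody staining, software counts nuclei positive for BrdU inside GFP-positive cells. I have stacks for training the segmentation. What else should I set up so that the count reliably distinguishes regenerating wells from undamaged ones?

A double-positive cell appears when a precursor copies its DNA in the presence of BrdU and its daughter becomes a hair cell. Your robot supplies BrdU a day after damage starts, whereas proliferation peaks about 12 to 21 hours after acute injury. Many replacements could therefore be unlabeled, leaving damaged wells at the normal growth background even with perfect segmentation.

Put the BrdU in the gentamicin tray for the whole 24 hours, and fill the 48-hour tray with plain medium. Send control inserts through BrdU alone on the same timetable.

Pull some inserts from both groups at the rinse and fix those larvae. Final GFP-positive counts minus the corresponding rinse mean will show regrowth independently of the label. Have the software score the same neuromasts and return one average per larva, and require damaged wells to exceed controls in labeling before accepting a plate.

The direct evidence is slight and comes from EdU, although both analogs mark S phase. Devote your first plate to comparing BrdU during exposure, during recovery and throughout.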